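# Screening stable CRY1 lines without relying on total protein

## Does a working CRY1 line have more CRY1 protein?

Not necessarily. In MDA-MB-231 breast cancer cells stably expressing Myc-His-tagged human CRY1, total CRY1 protein can fall below the parental level while total CRY1 mRNA is over tenfold higher and target genes are repressed. A screen that keeps only clones with extra protein would discard such a line. Neither the typical size of the drop nor its frequency among clones is established.

## Why would the protein fall?

The cause is not established. CRY1 represses the clock activator CLOCK-BMAL1, and such a line has less PER1, PER2 and endogenous CRY1. However, transcriptional repression alone does not explain low total protein when the mRNA is so abundant. Losing PER might destabilize CRY1 and make the remainder a stronger repressor, but this has not been shown in these cells. Alternatively, a clone may have started with low CRY1 and low clock output, which would mislead a screen based on targets. Include empty-vector controls and independent clones to separate transgene effects from clonal variation.

## How can I recognize a working line?

Judging a line by its targets is workable, though not proven better than other screens. Compare cells in the same culture format, because suspension growth can itself lower CRY1.

1. Blot equal amounts of protein with a CRY1 antibody, normalizing to actin. Look for the tagged protein as a slower band above endogenous CRY1, and quantify both bands and their sum. Expect the endogenous band to weaken.
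2. Measure mRNA of the direct target DBP, which should fall.
3. Blot the other clock proteins. Expect less PER1 and PER2 and more BMAL1.

## Should I drop the abundance filter in my system?

In a host with no endogenous CRY1, the usual blot is right, because a specific band confirms expression. The fall in total protein is known from one clonal line. Whether it extends to untagged CRY1, inducible expression or other feedback repressors is not established, so run this check.

Measure total CRY1 protein and DBP mRNA in several transgene-positive and empty-vector clones. If DBP falls reproducibly without extra protein, drop the filter. If it falls only with extra protein, abundance is a usable guide. If controls vary as much as transgenic clones, try pools or inducible expression. If you cannot run this, skip the filter.

Without the filter, first try advancing every clone with a tagged band, however faint, and keep those with the most reproducible target repression.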